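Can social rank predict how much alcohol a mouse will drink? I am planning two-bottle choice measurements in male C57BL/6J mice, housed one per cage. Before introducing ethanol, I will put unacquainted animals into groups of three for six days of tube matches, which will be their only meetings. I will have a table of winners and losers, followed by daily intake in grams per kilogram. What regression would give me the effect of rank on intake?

You can regress intake on rank with random effects for group and mouse, but the answer depends most on whether rank is repeatable. With tube matches as their only contact, isolated C57BL/6J strangers keep reversing outcomes over about a week. A flat slope could then simply mean that your predictor was noise.

Before offering ethanol, run at least seven daily tournaments, each containing two round robins in opposite orders. Use Elo ratings to follow positions, and require an unchanged order across four or more round robins. Pool your groups to compare rank retention and each pair's winner consistency against simulated fifty-fifty matches.

Home-cage resident-intruder sessions are a workable way to get steadier ranks, although labs report differing results and the evidence is limited. For a trio that fails, give each pair one session in each member's cage, lasting half an hour to an hour in dim red light. Keep an eye on weight loss, then check the ranks again yourself. Start the drinking phase only when a trio meets the criterion.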